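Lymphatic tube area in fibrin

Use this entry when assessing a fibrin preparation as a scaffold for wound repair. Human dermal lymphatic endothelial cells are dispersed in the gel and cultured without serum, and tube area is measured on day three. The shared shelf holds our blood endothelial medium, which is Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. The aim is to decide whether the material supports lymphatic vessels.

1. Supplement the shared medium with forskolin, SB239063 and tubacin at 10 µM each, and IBMX at 100 µM. This is the decisive step. Otherwise these cells tend to make cords that seem to disassemble, and a usable scaffold could be rejected. VEGF-C and phorbol ester are unnecessary.
2. Feed as soon as the fibrin sets, so that regression is opposed from the beginning.
3. Run a 2.5 mg/mL collagen I reference in the same medium. The drugs promote tubes in both matrices, so failure in both points toward the cells or reagents.
4. Give spare fibrin gels the unsupplemented medium. The benefit has been described by a single laboratory and has not been quantified, so verify it here.
5. Repeat each gel's feed at 48 hours to maintain exposure.
6. Fix at 72 hours. Hollow, branched networks should have developed by then, and longer culture is not validated.
7. Stain for CD31, confirm cavities in confocal cross-sections, and measure area at preset positions. Viewed from above, a solid cord can pass for a tube.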